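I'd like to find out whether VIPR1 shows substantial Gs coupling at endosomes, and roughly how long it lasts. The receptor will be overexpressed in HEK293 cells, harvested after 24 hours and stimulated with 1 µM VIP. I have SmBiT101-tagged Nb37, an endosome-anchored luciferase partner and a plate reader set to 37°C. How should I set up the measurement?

Best answer: You will be naming a pathway from a single sensor, and a supposedly exclusive sensor can overstate its target when another activity also sets it off. For that to matter, the other activity must contribute appreciably where you are looking.

Nb37 and KB1691 do pick up Gq/11-dependent signals. At the plasma membrane, VIPR1 generates enough of these that isolating Gs requires the inhibitor YM-254890. But you are measuring VIPR1 at endosomes, where Gq/11 contributes little under just these conditions. That won't change a judgement about substantial coupling or its rough duration.

The ordinary protocol will do. Suspend the cells in HEPES-buffered saline with 5 µM coelenterazine-h, dispense 100 µL per well, and warm for 30 minutes. Collect five minutes of baseline, add VIP or vehicle, and read for at least another 30, treating the duration as a lower bound if the signal is still raised when you stop. Divide by baseline, subtract vehicle, and interpret the curve as predominantly Gs coupling.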